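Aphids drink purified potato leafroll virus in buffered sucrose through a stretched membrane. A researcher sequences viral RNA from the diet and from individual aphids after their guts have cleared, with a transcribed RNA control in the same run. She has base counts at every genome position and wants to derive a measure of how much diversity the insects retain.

Compare the aphids directly with the diet, matching depth and setting error thresholds from the control. Reads sample genomes, so two reads share an allele of frequency p with probability p². They therefore differ with probability 1 − Σp². Average this across sites, then divide aphid diversity by diet diversity.

This ratio assumes comparable error backgrounds. A blood-based diet can violate that assumption through excess rare G>U calls, probably from oxidation, and would warrant comparing all twelve substitution types. This diet is buffered sucrose without blood, so the ordinary ratio stands.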